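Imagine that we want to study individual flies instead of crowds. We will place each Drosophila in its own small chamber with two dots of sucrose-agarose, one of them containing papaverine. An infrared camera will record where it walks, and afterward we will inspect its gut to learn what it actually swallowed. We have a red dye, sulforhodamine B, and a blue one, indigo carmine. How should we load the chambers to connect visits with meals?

Make the papaverine dot red in every test chamber, with 0.5 mg/mL sulforhodamine B, and make the plain dot blue, with 0.25 mg/mL indigo carmine. Alternate left and right, but leave each dye with its food.

You have been taught to swap labels, so why not here? In gut-color choice assays, food containing papaverine appears to make indigo carmine less visible as time goes by. Picture a fly that eats from a blue papaverine dot and a red plain one. If the blue can no longer be seen, you open the abdomen, find only red, and conclude that it visited the bitter food and refused it. You have turned a meal into a rejection, and opposite colors in the next chamber cannot correct this fly's record.

Fixing the colors does mean that a taste for one dye can resemble a taste for one food. So load extra chambers with red sucrose and blue sucrose, estimate dye preference there, and read your papaverine choices against it.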